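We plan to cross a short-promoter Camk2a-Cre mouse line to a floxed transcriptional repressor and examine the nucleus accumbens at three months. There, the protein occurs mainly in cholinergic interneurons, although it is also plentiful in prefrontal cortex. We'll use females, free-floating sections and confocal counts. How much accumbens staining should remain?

The answer hangs on a thinly scattered cell type lying outside a driver's advertised range. Such ranges mostly describe plentiful cells in adults, whereas recombination accumulates over a lifetime. If your interneurons ever make enough Cre, staining will be lower than the line's reputation suggests, and you might mistake that for a downstream effect of prefrontal deletion.

The BAC Camk2a-iCre line recombines in about 80% of dorsal striatal cholinergic interneurons, and can reduce positive nuclei by 80–90% without killing them. Your line and region differ, so I suspect loss but can't give its size. Cross your driver to a reporter and measure r, the labeled fraction of choline acetyltransferase-positive cells. In controls, measure f, the cholinergic fraction of repressor-positive cells. Roughly 1 − f × r should remain, if other cells are spared and old protein has cleared. Check that against knockout counts, scoring cholinergic density separately.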